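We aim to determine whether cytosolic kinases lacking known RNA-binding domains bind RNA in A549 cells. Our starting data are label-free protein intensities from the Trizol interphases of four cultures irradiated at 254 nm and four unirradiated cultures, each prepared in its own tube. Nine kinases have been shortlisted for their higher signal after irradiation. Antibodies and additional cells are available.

The shortlist will be reported as "UV-enriched candidates" regardless of significance. Irradiated extracts retain more uncrosslinked protein at the interphase, so our existing controls underestimate background in every replicate.

For the primary analysis, equal amounts of SILAC-labeled irradiated (CL) and unirradiated (nCL) cells will be combined before extraction, giving both a common background. Complexes will be precipitated twice with lithium chloride in isopropanol, with DNA depletion between rounds.

We will estimate the bound share of each recovered kinase as (CL − nCL)/(CL + nCL). Threefold enrichment thus corresponds to only half being bound. Kinases below that level, or of low abundance relative to established binders, will be flagged as doubtful.

A binding claim will require an RNase-dependent gel shift. Equal aliquots, never exposed to protease, will be immunoblotted with and without RNase, and the band at the expected mass must strengthen after treatment. Controls will comprise nucleolin, β-tubulin, unirradiated material and an RNA stain. Kinases with missing or unchanged bands will remain unresolved pending an independent in-cell assay.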